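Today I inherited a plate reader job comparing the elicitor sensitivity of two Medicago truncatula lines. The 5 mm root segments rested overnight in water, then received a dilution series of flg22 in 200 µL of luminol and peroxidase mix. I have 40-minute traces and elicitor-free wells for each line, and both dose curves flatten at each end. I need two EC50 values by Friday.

Do I need to rerun this with acetazolamide? That would matter for long chitin oligomers such as CO8, which Medicago root chitinases can halve in about 10 minutes, making the cells seem less sensitive. But these wells received flg22. It is a peptide, so chitinases cannot cut it, and inhibiting them would protect nothing.

I will use the existing traces. I will subtract each line's blank, take peak heights, and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h) against applied dose, allowing separate maxima. Then I will send both estimates with confidence intervals.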